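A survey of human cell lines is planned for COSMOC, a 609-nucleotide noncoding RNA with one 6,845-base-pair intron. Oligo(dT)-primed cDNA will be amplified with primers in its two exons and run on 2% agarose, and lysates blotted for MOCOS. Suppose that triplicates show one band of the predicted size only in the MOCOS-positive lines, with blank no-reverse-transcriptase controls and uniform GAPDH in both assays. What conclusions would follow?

Let's draw the two exons with the intron between them and ask what could make our band. Spliced cDNA gives a product of at most 609 base pairs. Genomic DNA or unspliced RNA would add 6,845 base pairs, so neither could be mistaken for it. The blank no-reverse-transcriptase controls also exclude an intronless genomic copy as the source.

Could our primers be amplifying another transcript? It would have to accept both primers, give nearly the predicted length and happen to appear only in MOCOS-positive lines. With a single clean band, that combination is unlikely. Sequencing one product would confirm its identity, but we have no particular reason to doubt it.

Next we consider the negative lanes. Uniform GAPDH argues against failed cDNA synthesis or unequal protein loading. It cannot exclude trace expression, so negative here means below detection.

We can conclude that spliced, evidently polyadenylated COSMOC is detectable in the MOCOS-positive lines and undetectable in the others, so the RNA and protein are co-expressed across this panel. That is consistent with shared regulation, but it does not establish that either controls the other, or that their amounts are proportional. We would need a knockdown to test dependence and quantitative assays to compare levels.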